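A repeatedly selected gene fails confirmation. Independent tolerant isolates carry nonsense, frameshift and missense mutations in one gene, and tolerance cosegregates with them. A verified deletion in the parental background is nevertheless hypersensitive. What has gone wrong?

Probably nothing has gone wrong technically: the selected alleles are unlikely to be simple nulls, so a hypersensitive deletion does not exclude the gene. Nonsense and frameshift mutations can leave a functional fragment, for example by removing an inhibitory domain, and missense changes can have the same effect. Tolerance would then need altered or reduced activity, while complete loss is harmful.

Build one exact truncation and one missense allele at the native locus in the parent, and assay them beside the parent, the deletion and their evolved isolates across a dose range, including zero. Use the selecting condition itself, since a deletion can match the alleles on a related stress or reporter yet do the opposite under selection. If they confer tolerance, the gene is confirmed, and those are the alleles to use.

Map the mutations onto the protein too. Truncations clustered after an intact domain suggest a functional fragment, while very early stops may allow a downstream restart. Either mechanism needs a check for protein, and early or scattered stops do not prove complete loss.

Also check the deletion. It may remove a neighbour's promoter or an overlapping RNA, or its cassette may disturb adjacent genes. Failure of a wild-type copy supplied elsewhere to restore parental sensitivity points this way, and a markerless deletion sparing those elements is the cleaner test.

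If the exact alleles also fail, they may need another mutation in the selected background, which cosegregation can miss if it is linked or shared by both parents of the cross. Repair the gene in a tolerant isolate, and compare that isolate's genome with the parent you actually edited.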